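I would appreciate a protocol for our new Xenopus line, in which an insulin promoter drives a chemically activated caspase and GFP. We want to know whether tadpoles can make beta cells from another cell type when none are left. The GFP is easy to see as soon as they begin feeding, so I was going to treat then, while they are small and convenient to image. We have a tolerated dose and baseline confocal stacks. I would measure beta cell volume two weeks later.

A tadpole that has just begun feeding is still building its pancreas. Visible GFP tells you that some cells use the insulin promoter, but others may activate it only after you withdraw the drug. Those cells would escape and could expand, making ordinary development look like regeneration two weeks later. Choose the treatment stage by when that growth subsides.

1. Map proliferation first. Expose untreated tadpoles to EdU for 48 hours at a series of stages, using your normal temperature and feeding regime. Plot the proportion of beta cells labeled and look for a clear fall.
2. Pilot the ablation once before that fall and once after it, with untreated siblings for each. Establish the exposure length for your own construct.
3. Fix animals when the drug comes off and 2, 4, 6 and 8 days afterward, supplying EdU over the two days before each collection. Extend the series if recovery is slow.
4. Calculate residual fraction = treated beta cell volume / age-matched sibling volume. Compare the pilots at days 2–4, allowing for continued removal of corpses. By a late endpoint, partial and complete ablations may look alike.
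5. Add a nuclear reporter for counting, since GFP debris can pass for living cells, and check insulin mRNA by qPCR.
6. Look for cells carrying both reporter and EdU up to day 4. Choose a stage that gives almost none. If they are plentiful, postpone treatment, because extra drug does nothing to a cell without the caspase.
7. Stain with an independent pancreatic progenitor marker to see what remains outside the GFP population. You will need permanent lineage labeling to show which cells produce the replacements.

The basis for this advice is zebrafish acinar tissue, and even there late transgene activation is only the probable explanation for escape. Your paired pilots will show whether waiting helps in frogs. If neither clears the cells, describe the experiment as partial ablation.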